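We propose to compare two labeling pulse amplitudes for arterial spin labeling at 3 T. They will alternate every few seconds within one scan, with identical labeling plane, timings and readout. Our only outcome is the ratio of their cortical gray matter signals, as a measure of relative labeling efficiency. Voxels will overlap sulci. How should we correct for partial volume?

Review: Drifting perfusion needn't concern you, given the rapid alternation.

Sulcal overlap does suggest a contribution that the usual model fixes at zero. Imposed values displace error into free parameters, as when fixing noise too low makes a fitted free energy curve chase residuals. Omitting cerebrospinal fluid (CSF) likewise inflates cortical signal by roughly 10%, and choroid plexus signal by 30%, which is why perfusion studies should include it.

To mislead you, however, the inflation must differ between amplitudes. Efficiency scales labeled water in tissue and CSF alike, and the regression is linear, so it cancels in your ratio.

Use the ordinary gray and white matter regression, with the same 5×5 kernels for both amplitudes. Average each gray matter map over one cortical mask and divide.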